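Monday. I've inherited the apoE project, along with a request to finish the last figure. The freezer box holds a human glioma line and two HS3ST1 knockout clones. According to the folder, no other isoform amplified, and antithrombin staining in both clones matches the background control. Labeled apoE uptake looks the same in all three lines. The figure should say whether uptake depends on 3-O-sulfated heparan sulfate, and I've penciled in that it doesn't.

On reflection, I was wrong to pencil that in. It assumes the modification is gone, and what here shows that? Missing transcripts don't establish missing products, and antithrombin ignores many 3-O-sulfated motifs. Both results could look exactly like this with most of the modification intact. The evidence on how much usually stays is sparse, so I need numbers for these clones.

I'll harvest about four million cells per line, protease-digest them, add a carbon-13 recovery standard, and clean up by anion exchange and desalting. Labeled standards for several 3-O-sulfated motifs go in before heparin lyases I and II, and labeled disaccharides go in afterward. Then come 2-aminoacridone tagging and LC-MS/MS. Above all, I must ask for tetrasaccharides, or I'll miss many sites again. Each native-to-standard area ratio times the spike gives an amount, and I'll compare these singly and summed, checking recovery and the other sulfation positions.

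Meanwhile, my legend will read: "ApoE uptake does not require HS3ST1-dependent, antithrombin-binding heparan sulfate. Other 3-O-sulfated structures were not tested."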